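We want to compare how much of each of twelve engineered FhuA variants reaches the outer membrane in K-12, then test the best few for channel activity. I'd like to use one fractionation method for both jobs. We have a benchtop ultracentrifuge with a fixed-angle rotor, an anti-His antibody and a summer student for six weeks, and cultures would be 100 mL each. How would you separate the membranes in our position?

I'd use selective Triton extraction, which is manageable for twelve variants and generally preserves FhuA.

1. Use a fhuA deletion strain, including wild-type and empty-vector controls, in triplicate.
2. Lyse equal OD units and clear twice at 10,000 g for 10 minutes to remove inclusion bodies.
3. Pellet membranes at 100,000 g for 45 minutes.
4. Extract with 2% Triton X-100, 10 mM MgCl2 and 50 mM Tris, pH 8, for 30 minutes at room temperature, then respin.
5. Blot the outer membrane pellets alongside whole cells, normalising to total protein.
6. For recordings, solubilise in 1% LDAO with 1 mM EDTA, remove the EDTA and nickel purify to reduce porin contamination.

Aggregates also pellet, so confirm your best variants by sucrose flotation, which works in your rotor. If inner membrane contamination persists, substitute 0.5% sarkosyl without magnesium. Sarkosyl can occasionally make a barrel harder to solubilise, so if step 6 then recovers little, try extracting untreated total membranes.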